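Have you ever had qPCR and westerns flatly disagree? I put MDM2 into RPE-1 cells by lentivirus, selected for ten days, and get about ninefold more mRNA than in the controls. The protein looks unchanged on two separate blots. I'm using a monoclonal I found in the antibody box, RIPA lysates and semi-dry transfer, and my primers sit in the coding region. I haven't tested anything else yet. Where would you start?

I'd start by checking that your band really is MDM2. Basal levels are low, and an untested antibody can give a convincing background band. Still, this mismatch is common with MDM2, and there are three main possibilities:

- The antibody may be missing it. Look near 90 kDa, despite the predicted 55 kDa, and check that the clone recognises your construct. Some, including 2A10, are sensitive to phosphorylation.
- Turnover and feedback may be holding the protein down. Its half-life is about 30 minutes or less, and extra MDM2 also reduces p53-driven production of the endogenous protein, so a working line could show no rise in total MDM2.
- The qPCR may be misleading you. Coding-region primers can amplify integrated vector DNA, so repeat it with DNase and no-RT controls.

Treat both lines with DMSO, 10 µM MG132 for four hours, or 10 µM nutlin-3a for eight hours. Blot for MDM2, p53 and p21, plus the tag if you have one, checking transfer with Ponceau.

Nutlin should strongly induce MDM2 in control RPE-1 cells. If p21 rises but your band doesn't, change antibody. If MG132 reveals much more MDM2 in the transduced cells than in treated controls, the protein is being made and degraded. It may still be doing its job, so look for lower basal p53 and p21, and less endogenous MDM2 mRNA using UTR primers. If the transgenic protein is present and these fall, keep the line and describe it as having increased MDM2 activity.

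If the antibody works and neither MDM2 nor these readouts differ, sequence the construct. If you need higher levels, try doxycycline-inducible expression.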